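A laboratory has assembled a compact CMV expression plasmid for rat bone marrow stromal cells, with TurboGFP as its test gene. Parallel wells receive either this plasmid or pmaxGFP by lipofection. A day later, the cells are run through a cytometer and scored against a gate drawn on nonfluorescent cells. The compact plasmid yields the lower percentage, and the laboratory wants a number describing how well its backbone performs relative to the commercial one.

Start with what makes a cell count as positive. Its measured fluorescence is roughly

F = a + r × e,

where a is autofluorescence, e is the expression driven by the plasmid it received, and r is the signal that the reporter insert yields per unit of expression. If a fraction d of cells receives DNA and the gate lies at T, then, ignoring false positives,

fraction positive = d × P(a + r × e > T),

with the probability taken over cells that received DNA.

Lowering r therefore lowers the percentage even when delivery and the backbone stay the same. The loss is greatest when many cells lie near T, as is common in stromal cells. Close relatives need not share r: replacing pmaxGFP's aggregating reporter with nonaggregating TurboGFP tends to reduce both brightness and the positive count. The direct comparison thus credits the commercial backbone with its reporter's advantage.

Since r sits inside a threshold probability, no fixed factor removes it. It must be made equal by cloning.

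1. Call the compact plasmid A and pmaxGFP C. Build B by replacing C's reporter with A's exact insert, preserving its translation start context and its position as a single gene.
2. Transfect the stromal cells with equimolar A, B and C, and set T using a nonfluorescent plasmid. Repeat on separate days.
3. Within each day, calculate ratios for percentage and intensity. They obey A/C = (A/B) × (B/C).
4. Report A/B, the requested vector effect. B/C is the reporter effect. If A/B is near one and B/C is lower, the insert explains the gap. If A/B is low, examine the promoter and intron first.
5. Inspect the histograms for positives merging with negatives. Any claim about d requires a separate uptake assay, such as plasmid qPCR on isolated nuclei.

Evidence for this reporter difference is limited, and aggregation is an unproven explanation. B/C tests its size in these particular cells.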